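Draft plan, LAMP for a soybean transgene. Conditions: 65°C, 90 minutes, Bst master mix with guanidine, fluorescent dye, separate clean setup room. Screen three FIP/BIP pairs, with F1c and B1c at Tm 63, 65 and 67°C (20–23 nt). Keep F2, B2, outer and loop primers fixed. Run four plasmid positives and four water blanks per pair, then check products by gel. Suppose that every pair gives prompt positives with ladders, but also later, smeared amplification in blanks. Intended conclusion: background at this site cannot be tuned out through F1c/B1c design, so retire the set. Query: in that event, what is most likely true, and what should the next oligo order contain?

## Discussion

I start with what the blanks are making. Carryover or stray plasmid should reproduce the positive ladder, so late smears, despite a separate setup room, point toward primer-derived synthesis. Ninety minutes gives that plenty of time to emerge, even with guanidine.

Does failure of all three pairs show that F1c and B1c are irrelevant? They span only 20 to 23 nucleotides at the same site, so they are nearly the same molecules. Any troublesome motif in the shortest is probably present in all three, and every arm has a Tm close to the reaction temperature. I would get identical background if the fixed primers were responsible, but also if the shared core of those arms were responsible. The screen cannot distinguish these explanations.

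I then wonder how much further the arms could move. Convention keeps them near 65°C, but their job is to fold back onto a complementary sequence in the same strand. That tethering gives a high effective concentration, so a Tm calculated for two free oligos can understate the stability of the stem. Initial target binding depends on F2 and B2, which would stay intact. Considerably shorter arms could therefore still form working dumbbells while losing sequence that supports unwanted pairing among concentrated inner primers. Eventually the positives will slow, but prompt amplification throughout this screen suggests that limit hasn't been reached.

Most likely, then, this is primer-derived background and the range tested was too narrow. I'm confident that retirement would be premature on this evidence, though only moderately hopeful that shortening will cure it. The next order should contain FIP/BIP pairs with unchanged F2 and B2 and much shorter F1c/B1c arms, at Tm values near 58, 54, 50 and 46°C, roughly 12 to 18 nucleotides. I would compare them with a current pair for the full 90 minutes, using more blanks and including low-copy positives so that lost sensitivity isn't mistaken for specificity.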